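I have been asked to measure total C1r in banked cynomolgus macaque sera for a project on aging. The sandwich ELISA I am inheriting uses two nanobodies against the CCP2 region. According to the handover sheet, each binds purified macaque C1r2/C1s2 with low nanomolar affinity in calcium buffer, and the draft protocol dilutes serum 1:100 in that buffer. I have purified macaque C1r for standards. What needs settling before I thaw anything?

The diluent matters most. Almost all the C1r in these sera will be assembled with C1s and C1q into C1, which may cover the CCP2 epitopes. The affinities don't reassure me, because they describe single binders without C1q. I could calculate that C1 ought to fall apart at 1:100, but a nanobody pair can stay blind at that dilution even with no calcium added. I need to pull the calcium out of the complex.

I'll make PBS with 0.05% Tween-20, 0.5% BSA and 5 mM EDTA, which takes 1 mL of 0.5 M stock per 100 mL. Sera go into it at 1:100, with further dilutions to reach the curve, and the standards get the same buffer. I'll capture for two hours at 37 °C, wash and detect.

Masking is an inference from limited evidence, and I can't assume macaques are the same. So I'll first run one serum and purified C1r, each with and without EDTA. If only the serum gains signal, that points to unmasking. Before reporting concentrations, I also want dilution-corrected values to agree, extra EDTA to add nothing, and purified C1s to read near blank.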